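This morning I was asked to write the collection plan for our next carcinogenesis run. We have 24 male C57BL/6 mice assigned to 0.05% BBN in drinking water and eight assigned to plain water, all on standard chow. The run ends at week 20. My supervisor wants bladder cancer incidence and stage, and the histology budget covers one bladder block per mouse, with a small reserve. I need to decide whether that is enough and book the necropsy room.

Could bladder blocks miss the main disease? That happens in BALB/c females given this dose on chow. Most develop carcinoma of the renal pelvis or ureter, and many lose weight or die early with no cancer in the bladder. Our mice are C57BL/6 males, the usual choice for bladder cancer, and I don't expect upper tract tumors in them within 20 weeks. The ordinary plan fits, and one block each is enough.

Here is what I'll do.

1. I'll record the supplier, starting age and chow, and keep the feed the same throughout. Bottles and bedding will be handled under our carcinogen procedure.

2. I'll weigh mice and bottles weekly and look for hunching or blood in the urine during routine checks. Any mouse reaching our approved humane endpoint will be euthanized and collected that day.

3. I'll book the room for week 20. Each mouse will get a routine gross examination, and then I'll remove the bladder, note visible lesions and fix it in neutral buffered formalin.

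4. I'll have each bladder halved lengthwise, with both halves embedded in one block and stained with H&E at several levels. The eight untreated mice will provide the normal comparison.

5. I'll code the slides so the pathologist can score them blind, recording the worst lesion and depth of invasion for each animal.

6. I'll calculate incidence as mice with bladder carcinoma divided by mice with an evaluable bladder, add an exact 95% confidence interval, and tabulate the stages.

7. I'll list early deaths with their dates and necropsy findings. If any bladder is unreadable, I'll show incidence with that mouse counted each way.

The reserve can cover anything unusual at necropsy. I see no reason to shorten the run or pay for routine kidney and ureter sections, so I'll tell my supervisor that the budget stands.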